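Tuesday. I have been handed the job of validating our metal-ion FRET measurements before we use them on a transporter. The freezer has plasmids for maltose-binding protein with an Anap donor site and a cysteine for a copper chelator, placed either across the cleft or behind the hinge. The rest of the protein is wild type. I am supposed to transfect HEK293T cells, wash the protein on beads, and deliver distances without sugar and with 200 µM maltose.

What guarantees that my sugar-free sample is open? Washing would remove maltose, but these cells may supply something that stays bound, even through ion exchange. I could end up measuring the closed state twice. The evidence is sparse, so I will run the wild type alongside as a check.

I will add W340A to both plasmids first. That weakens the Kd to roughly 280 µM, so I need 10 mM maltose for 97% occupancy. I will call the buffer state open only once titration moves the two pairs oppositely and levels off near the predicted changes.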